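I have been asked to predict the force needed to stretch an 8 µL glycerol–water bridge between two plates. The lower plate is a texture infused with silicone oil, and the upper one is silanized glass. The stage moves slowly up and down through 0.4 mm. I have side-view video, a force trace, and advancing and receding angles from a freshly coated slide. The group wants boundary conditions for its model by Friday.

Those slide angles describe dry glass, and mine may not stay dry. Oil can cloak the bridge and climb to the top plate. I cannot call that plate lubricated either, because plain glass has no texture to hold a film. Oil that only partly wets it leaves a ridge that pins.

I should therefore expect roughly twice the dry angle range, with no advancing or receding plateaus. The infused end should do nearly all the sliding, while the glass end changes its angle.

So I will extract angle and contact radius separately at each plate and plot them against height. A sloping angle loop at almost fixed radius on the glass would fit this picture, and that loop becomes my boundary condition.

The ridge explanation rests on indirect evidence from one system, so I need controls. I will dye the oil to confirm its arrival, then cycle a sessile drop's volume on the glass before and after oil contact, looking for a wider range. For the force, I will measure the cloaked tension by pendant drop.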